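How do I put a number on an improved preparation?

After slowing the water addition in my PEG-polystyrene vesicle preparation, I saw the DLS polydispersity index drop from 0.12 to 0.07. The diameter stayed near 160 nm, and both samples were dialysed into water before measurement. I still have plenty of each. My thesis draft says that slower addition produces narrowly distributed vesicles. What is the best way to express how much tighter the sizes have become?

You don't yet know that they have become tighter. Losing a few aggregates could lower the PDI even while the vesicle distribution widened. DLS also gives small micelles little weight, so falling below 0.1 doesn't earn the word "narrowly". Converting to √PDI carries the same problems along.

The number you want is σR/R, the relative standard deviation of the mid-membrane radius R, from small-angle X-ray scattering.

Put both samples under the TEM first, because weakly scattering spheres can escape X-ray analysis too. Then measure at around 1% w/w, getting below q ≈ π/R, roughly 0.04 nm⁻¹ for yours. Provided the vesicles are unilamellar and unaggregated, fit a vesicle model giving radius and membrane thickness their own Gaussian distributions. Hold the PEG radius of gyration at √(contour length × Kuhn length/6). Include instrumental smearing, or it will masquerade as extra width. Claim an improvement only if σR/R clearly falls.

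Sizing several hundred vesicles per sample by cryo-TEM is the fallback. Meanwhile, report the DLS values and say that any gain in uniformity is unconfirmed.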